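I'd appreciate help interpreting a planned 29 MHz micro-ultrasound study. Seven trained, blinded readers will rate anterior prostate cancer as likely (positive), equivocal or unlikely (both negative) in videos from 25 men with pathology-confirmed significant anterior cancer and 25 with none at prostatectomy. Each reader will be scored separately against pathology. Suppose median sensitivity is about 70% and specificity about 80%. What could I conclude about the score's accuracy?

You could conclude that the score is moderately accurate in trained hands: a typical reader calling only "likely" positive detects about seven in ten significant anterior cancers and correctly clears about eight in ten men without one. The corresponding likelihood ratios are about 3.5 for a positive rating and 0.38 for a negative one, so the score is informative but cannot rule out disease.

Counting equivocal ratings as positive would tend to raise sensitivity and lower specificity. However, that simply describes another threshold. You have fixed the rule in advance, applied it to both groups and kept every case, so your figures are valid for the threshold you state.

Blinding and prostatectomy pathology support this reading. With 25 men per group, each reader's 95% confidence interval will be roughly 50–85% for sensitivity and 60–90% for specificity. Report these with the range across readers, and describe the result as accuracy on recorded videos from men who went on to surgery.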